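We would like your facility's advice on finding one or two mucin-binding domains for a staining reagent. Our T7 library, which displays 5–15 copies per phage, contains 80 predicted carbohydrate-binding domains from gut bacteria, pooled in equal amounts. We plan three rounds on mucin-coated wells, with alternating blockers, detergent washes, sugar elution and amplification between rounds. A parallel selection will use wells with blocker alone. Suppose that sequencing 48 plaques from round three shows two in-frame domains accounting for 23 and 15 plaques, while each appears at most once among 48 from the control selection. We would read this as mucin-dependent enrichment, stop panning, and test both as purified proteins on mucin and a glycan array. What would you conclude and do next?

Let's see what else could put two domains in 38 of 48 plaques. Each started at one in 80, so you would expect fewer than one plaque apiece, and counts of 23 and 15 are well beyond sampling noise. Faster growth is the usual suspect after repeated amplification, but the control selection was amplified too, and neither clone took over there. The same comparison argues against binding to plastic or blocker, especially with the blockers alternating. Both inserts are in frame, so accidental peptides from the wrong reading frame are not the explanation either.

Could they be binding something else in the mucin preparation, or a sugar common to many glycoproteins? That is possible, but it would still be enrichment dependent on the mucin coating, which is all you are claiming. More panning on the same material would not settle it, whereas the glycan array should help show what they recognise.

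Then there is avidity. With 5–15 copies per phage, a weak domain can hold on well to a densely glycosylated surface, and carbohydrate-binding domains often are weak as monomers. That could affect the eventual format of your staining reagent, but it does not undermine the selection, and testing the purified proteins is how you find out.

Might stopping now lose a better binder? Forty-eight plaques will certainly not reveal every useful domain, but you want one or two, not a census. A fourth round would probably just shift the balance between the leaders, partly according to growth, and could squeeze out the second candidate. For the same reason I would not read 23 versus 15 as a ranking of affinity.

So none of these alternatives changes the decision. I am quite confident that this is mucin-dependent enrichment, while performance as a stain remains to be seen. Stop panning, purify both domains, and test them on mucin and the glycan array as you propose.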